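Dear Amara,

Whatever we fasten to a protein may change what it can do. A light-driven ion pump tested in frog eggs can lose its current when a fluorescent protein is joined directly to its tail. The tag possibly obstructs pumping or delivery to the surface, and a good pump looks dead.

Similarly, a protein variant coupled at random to dye-filled lipid vesicles can seem unable to bind its receptor, probably because too little attaches or its binding face is hidden. Both negatives describe only the modified molecule.

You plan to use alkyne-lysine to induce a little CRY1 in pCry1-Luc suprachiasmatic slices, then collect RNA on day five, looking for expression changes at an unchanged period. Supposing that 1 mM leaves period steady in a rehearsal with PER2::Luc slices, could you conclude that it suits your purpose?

Your negative would also rest on a modified protein, which might meet its partners differently. PER2 binds CRY1, and carries luciferase as the pump carries its tag. Whether that explains it is untested, but PER2::Luc slices respond less to CRY1. You could end up harvesting treated and control slices hours apart in phase, and mistake that for regulation.

So you could not. In pCry1-Luc, where PER2 is native, provisionally expect almost an extra hour per cycle at 1 mM, and up to twice the fusion line's lengthening at higher doses. Titrate downwards from 1 mM in pCry1-Luc itself, following period against vehicle for several cycles before choosing your dose.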